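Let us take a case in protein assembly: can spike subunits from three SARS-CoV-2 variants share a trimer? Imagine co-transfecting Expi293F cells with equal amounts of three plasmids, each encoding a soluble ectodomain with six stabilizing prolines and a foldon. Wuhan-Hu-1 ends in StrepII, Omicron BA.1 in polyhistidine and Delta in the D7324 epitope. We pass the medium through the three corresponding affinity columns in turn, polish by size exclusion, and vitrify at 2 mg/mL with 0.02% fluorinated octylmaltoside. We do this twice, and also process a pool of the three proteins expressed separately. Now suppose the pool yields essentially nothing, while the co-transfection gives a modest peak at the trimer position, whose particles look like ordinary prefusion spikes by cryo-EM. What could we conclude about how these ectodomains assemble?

The obvious reading is that all three variants can share a trimer. To survive three columns, a particle must carry all three tags, and a trimer can do that only with one subunit of each kind.

We might wonder whether the tags disturb assembly. They are short and sit at the C-terminus, away from the main spike interfaces, and any interference would lower our yield, so it could not explain recovering mixed trimers. Nor does a modest peak suggest trouble, since random assortment with equal expression puts only 6 of 27 trimers, about 22%, in this class before purification losses. Column carryover or sticking between separate trimers could mimic mixing, but either should also give material in the pooled control. That control is empty, and our product has the size and shape of single spikes.

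The first reading therefore holds. When made in the same cell, these stabilized, foldon-bearing Wuhan-Hu-1, BA.1 and Delta ectodomains co-assemble into prefusion heterotrimers, whereas finished trimers do not appreciably exchange subunits under our conditions.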